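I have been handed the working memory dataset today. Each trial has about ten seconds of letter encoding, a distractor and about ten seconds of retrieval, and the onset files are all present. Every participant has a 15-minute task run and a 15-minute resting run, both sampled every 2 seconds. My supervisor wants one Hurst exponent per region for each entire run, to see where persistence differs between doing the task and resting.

Most people would start by running detrended fluctuation analysis on both recordings and comparing them directly. Is there any reason for me to do otherwise?

There would be if I had to isolate encoding or retrieval by joining ten-second snippets. That tends to inflate the task exponent, and I would need rest cut up to match. But the request is for one value per entire run. Every volume stays beside its original neighbours, so that inflation cannot occur, and the ordinary analysis is right.

I will demean each region's 450 points, take the cumulative sum, and remove a quadratic within windows of size s. The root-mean-square residual gives me F(s), and its slope against s on logarithmic axes gives H. I will pick a fitting range that is straight for both runs and confirm that shuffled time points come out near 0.5.

Then I will compare intact task with intact rest within participants, correcting for the number of regions. My result will describe the task as a whole, including its trial rhythm.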